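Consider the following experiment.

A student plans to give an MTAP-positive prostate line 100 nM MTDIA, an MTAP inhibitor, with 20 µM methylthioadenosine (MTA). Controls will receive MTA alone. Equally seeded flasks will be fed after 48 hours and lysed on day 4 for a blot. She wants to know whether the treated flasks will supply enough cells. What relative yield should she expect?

Model answer. This resembles a test that ends before a slow system has shown what it can do. Marrow progenitors that make dendritic cells in their third week, for example, seem unproductive if harvested in their first. Similarly, prostate lines that grow through six days of MTAP inhibition can have nanomolar IC50s by day 12, possibly because increased MTAP shelters them initially.

The mistake arises only when an early reading is used to judge eventual capacity. This line may well respond later, but the student is asking about yield on day 4, and lysis ends the experiment there. At that stage, slow prostate lines need vastly more than 100 nM to halve their numbers. She should expect roughly the control yield, seed the usual number of flasks, and harvest as planned.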